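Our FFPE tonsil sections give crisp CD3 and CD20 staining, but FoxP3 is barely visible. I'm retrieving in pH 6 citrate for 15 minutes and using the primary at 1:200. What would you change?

I'd switch the retrieval to Tris-EDTA at pH 9. FoxP3 is a nuclear protein that often needs stronger unmasking, whereas CD3 and CD20 are abundant enough to look good under mild conditions.

Work through the changes in this order:

1. Retrieve in 10 mM Tris, 1 mM EDTA and 0.05% Tween 20 for 20 to 30 minutes at 95 to 100 °C, timed from when the buffer reaches temperature, then cool for 20 minutes. About 3 minutes at full pressure in a pressure cooker is a good alternative. Use charged slides baked for an hour at 60 °C, because alkaline buffer lifts sections.
2. Titrate the primary at 1:50, 1:100 and 1:200 for an hour at room temperature. If it remains faint, incubate overnight at 4 °C.
3. Use polymer HRP detection and keep the hematoxylin light, since it easily hides weak nuclear DAB. For fluorescence, tyramide amplification helps considerably.
4. Check that your antibody is validated for human paraffin sections. Clone 236A/E7 is a dependable choice.
5. Cut fresh sections at about 4 µm, as nuclear antigens can fade on stored slides.

You can settle most of this in one run with seven serial sections: both buffers at all three dilutions, plus a no-primary control at pH 9. Keep the DAB time constant and choose the most dilute condition that gives crisp nuclei on a clean background.

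Judge the result in the interfollicular T cell zones, using your CD3 slide as a map. You should see scattered, distinctly positive nuclei in a minority of T cells, with far fewer inside germinal centers, so nearly empty follicles are normal.

If every slide is still weak, stain a recently processed tonsil block alongside yours. Good staining there points to fixation or storage of your block, and about 24 hours in neutral buffered formalin is the target for future samples. If both fail, replace the antibody.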